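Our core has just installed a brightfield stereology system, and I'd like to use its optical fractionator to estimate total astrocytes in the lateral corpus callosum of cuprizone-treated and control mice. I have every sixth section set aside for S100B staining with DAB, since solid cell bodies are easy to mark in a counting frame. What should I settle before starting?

Settle the antibody first, because unbiased sampling cannot count unstained cells. S100B catches nearly all GFAP-positive astrocytes at the demyelinating midline but can miss around a third laterally, so favor GFAP for your lesions despite the harder counting.

That fraction is uncertain, so check spare lateral sections from both groups by fluorescence for GFAP, S100B, SOX10 and DAPI. Of the SOX10-negative cells showing either astrocyte marker, calculate the share each detects. Choose the one with a consistently high share, and confirm differences with an independent marker before calling them changes in total number.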